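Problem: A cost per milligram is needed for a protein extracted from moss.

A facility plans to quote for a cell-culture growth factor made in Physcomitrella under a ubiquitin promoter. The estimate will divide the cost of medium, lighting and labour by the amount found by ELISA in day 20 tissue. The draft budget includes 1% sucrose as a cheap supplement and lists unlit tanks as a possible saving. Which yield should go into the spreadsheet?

Check the medium before trusting any yield. With the actin5 promoter, one Physcomitrella line loses its measurable tissue product after two to three weeks on 1% sucrose in the light, and gives hardly any on sucrose in darkness. Whether a ubiquitin construct suffers too is an open question. The stakes are high, because at a fixed running cost, a tenth of the yield means ten times the cost per milligram.

To test the supplement, divide one inoculum among six equally lit flasks of Knop ME and add sucrose to three. On day 20, multiply product per gram by tissue mass for each flask. Do not extrapolate from day 7, which can precede the loss. Reject sucrose if the total is equal or lower. If it is higher, confirm the advantage after one more passage in sucrose.

The auxin NAA at 10 µM improves yield in actin5 lines, but budget for a gain here only after seeing one against untreated controls.

Base the quote on illuminated, sugar-free culture unless sucrose passes both rounds.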